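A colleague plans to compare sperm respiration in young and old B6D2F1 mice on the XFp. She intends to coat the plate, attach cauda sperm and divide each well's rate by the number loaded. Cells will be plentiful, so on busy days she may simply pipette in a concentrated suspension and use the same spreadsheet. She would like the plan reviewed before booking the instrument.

A quick result from that spreadsheet would understate per-sperm rates in an even suspension a hundredfold. The instrument reads only 2 µl of a 200 µl well, so most of the loaded cells are outside the chamber.

The suspension itself is sound, and she can use it throughout. Roughly 8 × 10⁶ free sperm per well give steady respiration and acidification after the first two cycles. Despite the crowding, oxygen returns fully during mixing and waiting. This takes more sperm than attachment, so she should budget two mice per plate.

After the run, she should look for settled cells, then mix each well and count 10 µl. The spreadsheet should divide the measured rate by (sperm per µl × 2 µl). Inspection matters because even dispersion has not been established. If sperm from older males settled more, they could falsely appear to respire faster.

I recommend a pilot of eight drug-free cycles, ending with 1 µM each of rotenone and antimycin A. Given complete oxygen recovery each cycle, level rates from the third and reduced respiration after inhibition, she should drop the coating step.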